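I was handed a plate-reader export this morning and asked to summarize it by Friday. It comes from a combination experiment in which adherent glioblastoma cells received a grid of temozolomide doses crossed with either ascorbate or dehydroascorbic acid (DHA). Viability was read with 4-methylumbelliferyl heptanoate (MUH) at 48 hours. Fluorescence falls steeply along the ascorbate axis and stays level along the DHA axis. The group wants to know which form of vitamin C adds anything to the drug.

A quick summary would say that DHA adds nothing, and that could be false. MUH measures total esterase activity, so fewer cells with more activity each could look unchanged. That mechanism is unproven, but DHA can leave glioblastoma wells with as little as half the control protein, and fewer cells, while MUH barely moves. My instinct was to confirm the ascorbate drop, yet assays generally agree there. It is the level rows that need checking.

I will repeat the grid with separate 24- and 48-hour plates. Straight after reading MUH, I will wash those wells, fix them in cold 10% trichloroacetic acid, stain their protein with sulforhodamine B (SRB), and read the dissolved dye at 520 nm minus 620 nm. I will express both assays as 100 × (treated − blank) / (untreated − blank) and count parallel wells.

If SRB and counts fall with DHA, I will follow them and show MUH alongside. The evidence for this gap is narrow, so I must measure it with and without temozolomide. Friday's summary will call DHA unresolved.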